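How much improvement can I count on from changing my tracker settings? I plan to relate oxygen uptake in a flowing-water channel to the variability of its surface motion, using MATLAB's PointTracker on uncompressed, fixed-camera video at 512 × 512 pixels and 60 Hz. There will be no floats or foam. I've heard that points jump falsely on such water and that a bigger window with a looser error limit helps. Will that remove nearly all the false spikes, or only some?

You can count on fewer false jumps, but I can't give you a fraction or promise that they will vanish. Hands-on experience with footage like yours shows that a 129 × 129 window with one pyramid level jumps less than the usual 31 × 31 with three, and takes longer to compute. Since both settings change at once, either might deserve all the credit.

Nor does a smoother trace prove that only errors have gone. The cause of the jumps is unknown. The tracker may be latching onto the wrong ripple, but the wide window could also be averaging out quick local movements, real ones included.

The looser limit removes no spikes at all. It addresses a separate difficulty, which is that a 0.25-pixel forward-backward limit rejects most water tracks. Eight pixels keeps a workable number, without having been shown superior to intermediate limits.

For your channel, use BlockSize [129 129], NumPyramidLevels 1 and MaxBidirectionalError 8. Document how you select tracks, and describe the outcome as image motion with false jumps reduced.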